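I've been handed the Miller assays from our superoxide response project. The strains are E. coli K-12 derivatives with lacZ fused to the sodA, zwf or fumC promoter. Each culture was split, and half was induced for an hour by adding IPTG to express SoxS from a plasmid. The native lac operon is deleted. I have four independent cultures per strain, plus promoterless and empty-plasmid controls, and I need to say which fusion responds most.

Enzyme activity tracks expression only if the treatment leaves the reporter working. Had we triggered this response with oxidants, they could have damaged LacZ unequally, and I would want mRNA measurements, with checks on preformed enzyme and an unregulated fusion. But we supplied SoxS using IPTG, so these cells never received an oxidant. The ordinary calculation applies. I'll subtract the promoterless background, divide induced by uninduced activity for each culture, confirm that the empty-plasmid control stays flat, and compare the three fusions' ratios with their uncertainty.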